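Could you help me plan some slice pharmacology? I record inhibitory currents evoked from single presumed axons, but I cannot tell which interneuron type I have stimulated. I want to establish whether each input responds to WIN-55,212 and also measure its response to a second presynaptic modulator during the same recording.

A yes-or-no answer does not require the full WIN effect, and waiting for it makes this lipophilic drug hard to remove. Limit exposure to 2 minutes at 1 µM, with 300 µm slices submerged at 32 °C under 10-12 ml/min flow. Responsive inputs lose roughly two-fifths of their mean amplitude. About 5 minutes of plain washing can restore them, making an antagonist unnecessary. Start your modulator only after a stable return to baseline. These conditions have had little testing, so try them in pilot cells, and move WIN last if recovery fails.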